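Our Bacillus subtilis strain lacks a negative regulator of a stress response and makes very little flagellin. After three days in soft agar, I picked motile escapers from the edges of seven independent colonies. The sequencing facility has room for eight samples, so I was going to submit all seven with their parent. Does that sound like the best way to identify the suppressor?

I would submit four escapers, both unselected parents, and two independent wild-type isolates purified from colony edges after three days on identical plates. Even motile cells can be selected to spread faster, so a gene altered in every escaper might have little to do with your regulator. Subtract parental variants, then provisionally set aside genes hit in both backgrounds, whatever the substitution. Look among the remaining changes, including large deletions, for different lesions in one pathway, especially activators of your stress response. Confirm those candidates by reconstruction and restored flagellin production.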